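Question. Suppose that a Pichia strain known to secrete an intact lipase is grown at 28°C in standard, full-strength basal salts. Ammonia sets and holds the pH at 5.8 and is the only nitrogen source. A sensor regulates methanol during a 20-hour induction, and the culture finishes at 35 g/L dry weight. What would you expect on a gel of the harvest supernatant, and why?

Model answer. Methanol poisoning is the familiar concern, but the sensor guards against accumulation.

Less obviously, an essential nutrient arrives only as a by-product of controlling something else. Such a supply can fall short unseen and make a capable organism look unproductive, provided that the starting reserve is small relative to demand. That is the danger when Pichia salts are cut to one fifth. Unless about 5 g/L ammonium chloride is included initially, sudden proteolysis can erase the product, perhaps through nitrogen starvation.

These salts, however, are undiluted. Neutralizing their phosphoric acid loads roughly 350 mM ammonium, enough for about 60 g/L of dry cells before the controller adds any more. That comfortably covers the planned 35 g/L. I would use the medium unsupplemented, harvest as scheduled, and expect a band of intact lipase.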